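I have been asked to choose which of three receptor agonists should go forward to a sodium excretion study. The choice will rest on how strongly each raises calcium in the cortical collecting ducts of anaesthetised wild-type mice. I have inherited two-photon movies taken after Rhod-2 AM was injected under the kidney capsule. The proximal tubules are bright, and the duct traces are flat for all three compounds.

I cannot rank anything yet. Subcapsular dye barely labels collecting ducts, even with sulfinpyrazone blocking export, so these flat traces may come from empty cells. I will repeat the recordings after micropuncture, infusing Rhod-2 AM into a distal tubule or the neighbouring interstitium, piloting 100–200 µM and waiting 30 minutes. Duct cytoplasm must outshine uninjected regions and respond to a final ATP application. Loaded cells in flowing ducts can spontaneously peak about threefold, which could produce a false winner. I will therefore rank changes from an equally long baseline, compared with vehicle.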